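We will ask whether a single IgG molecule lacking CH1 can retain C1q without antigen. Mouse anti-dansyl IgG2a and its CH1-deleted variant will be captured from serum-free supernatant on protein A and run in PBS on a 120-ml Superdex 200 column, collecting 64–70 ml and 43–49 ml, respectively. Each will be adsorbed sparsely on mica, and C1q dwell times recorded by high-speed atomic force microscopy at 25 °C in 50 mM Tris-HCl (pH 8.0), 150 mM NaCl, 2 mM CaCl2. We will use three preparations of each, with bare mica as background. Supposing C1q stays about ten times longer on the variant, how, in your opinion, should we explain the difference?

Let's imagine we publish that a single CH1-deleted IgG retains C1q, and it proves wrong even though bare mica was clean and all three preparations agreed. The error would have to be something repeated in every preparation, which takes us back to the fractions we collected.

On a 120-ml Superdex 200 column, 64–70 ml is about right for a 150-kDa IgG. Removing both CH1 domains takes off roughly 20 kDa, or more if the light chains are lost, so a monomeric variant should elute at a similar or later volume. Yet we are collecting 43–49 ml, at or just after the void volume, where we expect assemblies of many hundreds of kilodaltons or more. Floppier arms might advance a monomer by a few millilitres, but hardly by twenty. Our variant fraction is very probably aggregated, and protein A would have captured it perfectly well.

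Is that enough for a tenfold effect? Each of C1q's six heads binds Fc weakly, but on a cluster, one head can rebind while others hold on. Even a few neighbouring Fc regions could give that increase. Sparse adsorption separates particles without breaking them up, so an isolated spot need not be one antibody. Deleting CH1 might also expose a new binding surface, but this comparison cannot separate that from avidity.

We should therefore explain the longer dwell as most likely multivalent binding to variant oligomers, compared with weak binding to normal monomers. Before recording, we should look for a variant peak around 65–75 ml, confirm its mass by SEC-MALS or mass photometry, and check its chain composition and that it stays monomeric in imaging buffer. We would then score only particles whose AFM volume fits one antibody, keeping the early fraction for comparison. Only if long dwells persist on verified monomers can we claim that a single molecule retains C1q.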